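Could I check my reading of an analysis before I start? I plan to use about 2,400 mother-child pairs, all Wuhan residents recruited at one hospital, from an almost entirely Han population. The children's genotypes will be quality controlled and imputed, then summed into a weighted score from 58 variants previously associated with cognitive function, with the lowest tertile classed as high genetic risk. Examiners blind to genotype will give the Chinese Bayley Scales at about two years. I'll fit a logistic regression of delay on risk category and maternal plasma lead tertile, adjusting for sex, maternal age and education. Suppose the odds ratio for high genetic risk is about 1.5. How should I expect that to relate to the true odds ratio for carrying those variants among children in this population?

The useful comparison is between the supposed effect and the size of anything that could imitate it. If roughly 15% of children are delayed, an odds ratio of 1.5 corresponds to a shift of about 0.2 standard deviations in Bayley score.

Hidden ancestry could contribute if subgroups differed in both allele frequencies and test performance. Han populations do have a north–south gradient, but allele frequencies within one city's Han residents should differ by only a few percentage points. Across 58 variants, those differences will point both ways, leaving subgroup scores perhaps 0.1 standard deviations apart. Two equal subgroups separated by that much would differ in representation between risk categories by about four percentage points. Even a generous Bayley gap of 0.3 standard deviations would then produce a shift near 0.01, or an odds ratio of roughly 1.02. That is far too small to explain 1.5.

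The score could also transfer imperfectly if its weights came from European adults. That would make it a weaker predictor in Chinese toddlers, but the analysis would still correctly estimate the association for this particular score. Genotyping and imputation errors should move few children between tertiles and cause only slight attenuation.

Sampling error is larger than either bias. Roughly 360 cases would give a standard error near 0.12 on the log odds ratio when the lowest tertile is compared with the rest, and a 95% interval of about 1.2 to 1.9.

The estimate should therefore be approximately unbiased, with a true odds ratio near 1.5 within that uncertainty. It describes the lowest score tertile against the chosen reference group, rather than any single variant, and is somewhat larger than the corresponding risk ratio. Adding ancestry principal components is an easy check and should barely move it.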